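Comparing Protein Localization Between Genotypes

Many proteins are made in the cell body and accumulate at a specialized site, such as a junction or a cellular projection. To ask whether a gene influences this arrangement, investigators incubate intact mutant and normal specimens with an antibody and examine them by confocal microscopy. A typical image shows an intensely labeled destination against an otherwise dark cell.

Detection should be matched to the faintest compartment of interest. Fluorophore-conjugated secondaries suffice when they reveal every relevant pool. When they miss protein in transit even in wild type, they favor a false finding of no difference, since partial transport can still label the destination.

Tyramide amplification can recover the missing pool. Specimens are washed after primary incubation, postfixed and reblocked. They receive biotinylated secondary (1:250) overnight at 4°C, preassembled avidin-biotin-peroxidase (each reagent 1:100 in azide-free block) for 25 minutes, and fluorescent tyramide (1:50) for 20 minutes. Washes separate the incubations, and cold Tris-saline-Tween stops the reaction.

A wild-type pilot establishes conditions that lift the faint pool above background without reaching a plateau. All genotypes then undergo identical development, with target-deficient and no-primary specimens as controls. The destination is scored separately by conjugated secondary.

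Amplified signal is unsuitable for fold changes or fine puncta. Its advantage rests on limited qualitative evidence, so both methods should be compared for each new target.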